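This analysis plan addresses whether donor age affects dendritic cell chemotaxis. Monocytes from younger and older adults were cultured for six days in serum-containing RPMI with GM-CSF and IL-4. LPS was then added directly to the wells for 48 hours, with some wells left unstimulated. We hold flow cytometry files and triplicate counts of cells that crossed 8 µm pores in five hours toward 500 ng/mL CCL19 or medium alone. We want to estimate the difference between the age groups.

**Suitability of the cultures.** Residual IL-4 is a concern when TNF-α alone drives maturation. It then suppresses CCR7 and chemotaxis, and it should be washed out before stimulation. These cultures received LPS, with which IL-4 has little or no effect on CCR7. We will therefore analyze the data as collected, with no repeat cultures or adjustment for IL-4.

**Step 1. Confirm identity.** We will gate live single cells and examine CD1a and DC-SIGN. Exclusion rules for viability and purity will be fixed before the analyst sees the age labels.

**Step 2. Describe maturation.** We will report CCR7, CD25 and CD83 relative to each donor's unstimulated cells. A weak response will not itself justify exclusion, because it could be part of an age effect.

**Step 3. Calculate the outcome.** After averaging the triplicates, we will calculate specific migration as 100 × (cells migrating toward CCL19 − cells migrating toward medium) / cells loaded. Each donor and condition will supply its own background, so that general motility is not mistaken for a response to chemokine.

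**Step 4. Compare the groups.** The donor is the unit of analysis. We will plot every donor's value for LPS-matured cells, inspect the distributions and use Welch's t test, reporting the mean difference with its 95% confidence interval.

**Step 5. Check robustness.** A secondary linear model will include age group and assay day. We will also plot specific migration against CCR7 staining, treating that relationship as exploratory.

**Step 6. Interpret the estimate.** A difference will be reported as an association between age and the chemotaxis of LPS-matured cells in vitro. An interval that includes both zero and a meaningful difference will be called inconclusive. Neither outcome will be extended to other maturation stimuli or to migration within the body.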